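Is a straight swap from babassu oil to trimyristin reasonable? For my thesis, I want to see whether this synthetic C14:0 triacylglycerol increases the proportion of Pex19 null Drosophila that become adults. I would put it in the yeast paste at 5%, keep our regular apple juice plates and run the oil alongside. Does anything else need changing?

Nipagin, the usual antifungal in fly plates, masks the rescue that synthetic C14:0 triacylglycerol gives these mutants. Babassu oil still works in its presence, so your swap would make an active fat look useless in an apparently sound assay.

Your starting dose is fine. Include mutants on plain paste as the baseline, and feed healthy larvae each diet to catch any harm. Above all, put every group on freshly poured agar without nipagin from the first run, and judge the trimyristin there.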